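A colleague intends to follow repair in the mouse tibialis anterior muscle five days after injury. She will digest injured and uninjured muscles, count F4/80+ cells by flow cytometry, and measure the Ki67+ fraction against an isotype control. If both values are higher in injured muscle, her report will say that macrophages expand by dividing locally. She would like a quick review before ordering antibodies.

The panel needs more identity markers, because the cells becoming abundant need not be those dividing. In young adult male C57BL/6J mice after four days at 6 °C, brown fat gains new macrophages while immune proliferation transcripts lie mostly in dendritic cells. Cold can also raise proliferation in the F4/80+ gate.

Why would that gate show a rise? Monocyte-derived dendritic cells, which expand and express the F4/80 gene, probably supply most of it, though it isn't established that they display enough protein to enter the gate. Cycling macrophages or precursors that sequencing misses or misgroups could instead be responsible. Her decision is the same under either explanation: identify the cycling cells.

The brown fat pattern isn't established in muscle, so she should check her own samples. She can try CD64+ MerTK+ CD209a− as a starting macrophage subset, adjust it as needed, and compare its Ki67+ fraction with that of the whole F4/80+ gate in each muscle. Much lower labelling in the subset means other cells inflate the pooled figure, which an isotype cannot reveal. I recommend extending the panel and claiming macrophage division only for cells identified as macrophages.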